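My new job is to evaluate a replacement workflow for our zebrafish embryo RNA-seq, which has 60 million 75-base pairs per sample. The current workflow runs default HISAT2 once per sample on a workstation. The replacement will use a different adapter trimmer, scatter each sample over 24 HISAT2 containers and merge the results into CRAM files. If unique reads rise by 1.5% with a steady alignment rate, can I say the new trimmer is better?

The trimmer isn't the only change. One long run becomes 24 short ones that can't communicate. Whenever an algorithm uses earlier records to interpret later ones, isolating batches alters the evidence behind each decision, even with identical settings.

HISAT2 carries splice sites forward, so each container will have its own incomplete collection. I'd have guessed that this costs unique reads, but in human paired-end data it adds around 1–2%, with alignment rate almost flat. Probably a missing junction hides a read's second possible location. I could end up praising the trimmer for ambiguity that has simply gone unreported.

So I couldn't conclude that yet: scattering can relabel multimapped reads as unique. For zebrafish and shorter reads this is only a suspicion, and I'll test it by aligning one identically trimmed sample both whole and in 24 pieces. I'll compare unique reads, secondary alignments and mismatch rates. If splitting is responsible, unique reads should rise as multimapped reads fall. To judge the trimmers themselves, I'll give each one's output to a single unsplit HISAT2 run.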